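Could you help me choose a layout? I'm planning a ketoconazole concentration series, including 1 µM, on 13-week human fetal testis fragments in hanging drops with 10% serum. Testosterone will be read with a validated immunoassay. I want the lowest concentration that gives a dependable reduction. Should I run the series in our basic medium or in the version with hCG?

A series run only with hCG could make you reject a useful concentration. Without hCG, 1 µM ketoconazole lowers testosterone in such cultures, while with it, suppression can be unclear. That second finding is weakly supported, and labs disagree, so check first.

Split replicate fragments from three or more fetuses between vehicle and 1 µM in both media. Compare percentage reductions from matched controls, early and late in culture. Use hCG if the reduction is comparable or better. If it is smaller and unstimulated controls keep secreting, run your series in basic medium.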